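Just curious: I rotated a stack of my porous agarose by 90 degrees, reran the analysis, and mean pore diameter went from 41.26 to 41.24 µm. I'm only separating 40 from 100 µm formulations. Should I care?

No. A shift of 0.02 µm is about 0.05%, which is negligible beside the 60 µm difference you want to detect. It probably comes from rounding or the order in which the software processes voxels.

Keep your analysis as it is, with the same settings for both formulations. Variation between gels will be much larger than this, so put your effort into about three independently cast gels per formulation and compare their means.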